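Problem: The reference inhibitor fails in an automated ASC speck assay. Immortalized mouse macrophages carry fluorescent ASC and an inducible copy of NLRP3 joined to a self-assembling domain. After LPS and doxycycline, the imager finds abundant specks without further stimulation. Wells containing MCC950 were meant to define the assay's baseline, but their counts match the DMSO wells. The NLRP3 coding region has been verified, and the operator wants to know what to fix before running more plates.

Likely cause: The assay may be working properly. MCC950 stabilizes the closed NACHT domain, and a scaffold that packs NLRP3 together probably loosens that state. Even unmutated protein can then resist the drug, and dosing ahead of expression does not help.

Remedy: Try reference compounds that act differently. Titrate oridonin (0.5–2.5 µM) and CY-09 (1.5–6 µM) beside MCC950, starting 30 minutes before LPS and doxycycline. Report the speck-positive fraction as 100 × treated/vehicle within each line. Accept only doses that spare a trimerized pyrin domain, which recruits ASC without any NACHT domain. Check your MCC950 stock on nigericin-stimulated wild-type NLRP3 and on the constitutive mutant R258W, and image a Walker A mutant of the fusion, which cannot bind ATP.

Interpretation: If the alternative compounds and the mutation suppress specks, signaling still runs through NACHT. If none does, the scaffold may simply be gathering pyrin domains.

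This explanation is inferred from drug responses of a few mouse fusions, so confirm your speck results by measuring secreted IL-1β.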